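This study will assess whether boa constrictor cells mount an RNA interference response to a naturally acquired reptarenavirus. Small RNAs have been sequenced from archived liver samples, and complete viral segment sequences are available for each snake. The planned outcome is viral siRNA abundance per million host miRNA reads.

Reptarenaviruses are related to LCMV, whose 5′ ends yield apparently Dicer-independent fragments carrying a non-templated G. These peak at 20 nt and can inflate 21–23-nt counts. Because the same is unestablished here, we will first align with soft clipping, include clipped bases in lengths, and inspect the dominant reads. If terminal reads with an extra G are prominent, we will tally them separately and report the outcome both including and excluding them. All other terminal reads will be retained, since masking segment ends could erase genuine siRNAs.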